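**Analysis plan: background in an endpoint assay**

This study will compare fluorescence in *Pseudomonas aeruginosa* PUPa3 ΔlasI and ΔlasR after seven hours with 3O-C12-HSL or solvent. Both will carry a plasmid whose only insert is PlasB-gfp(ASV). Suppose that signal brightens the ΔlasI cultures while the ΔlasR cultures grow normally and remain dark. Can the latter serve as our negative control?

Yes. A dark lasR mutant raises concern when its plasmid is meant to supply the receptor. The Plac-lasR cassette of pKRC12 fails to do so detectably in PUPa3, and such constructs need checking because outcomes vary by lab. Our plasmid contains no lasR, so darkness is exactly what the deletion should produce.

We will subtract medium blanks, divide fluorescence by OD, and compare each strain with its own solvent wells. The responding ΔlasI cultures will verify that the signal is active, and ΔlasR will serve as the ordinary negative control.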